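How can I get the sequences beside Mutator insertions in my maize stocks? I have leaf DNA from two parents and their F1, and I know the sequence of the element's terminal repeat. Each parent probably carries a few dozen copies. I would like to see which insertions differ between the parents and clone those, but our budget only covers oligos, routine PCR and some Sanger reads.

You can do this with two PCR rounds. What matters most is allowing the walking primer very few cycles in which to bind.

1. Make an outward-facing Mutator primer with 26–32 matching bases, melting near 65°C or higher, and add a 5' tail of about 19 bases.
2. Make at least four walkers, each consisting of that tail, ten degenerate bases and a 3' six-base palindrome, preferably GC-rich. Test them separately.
3. Mix 30–40 ng DNA, 0.2 µM Mutator primer and 0.3–0.5 µM walker. Use Taq, since proofreading enzymes may trim the palindrome. Also prepare tubes with each primer alone.
4. Run about 20 cycles annealing and extending at 72°C, followed by one to three annealing at 55–65°C. Five is the upper limit.
5. Dilute every reaction 20- to 30-fold into fresh mix with 0.4 µM tail primer, and run 23–29 two-step cycles at 70–72°C.
6. Compare the lanes. Faint control smears are normal. If only the primer pair gives discrete bands, expect them to be junctions.
7. Clone before sequencing, because the two ends have identical tails. Look for Mutator sequence continuing beyond the primer into the flank, and check that the F1 shows parental bands.

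You might expect maize to swamp this with walker-to-walker fragments and plan on nesting. However, counting possible sites ignores how seldom they are primed. The walker comprises about a million variants, each at 0.5 pM or less. The likely explanation for the specificity is that enriched junctions need one rare priming, while background needs two.

If the walker control shows bands or heavy smearing, remove permissive cycles. Bands with the Mutator primer alone suggest inverted neighbors or mispriming. If known insertions disappear, lower the linear-phase annealing temperature. Nest only if background persists.

The supporting evidence is limited to one laboratory, and you should not assume that you will recover every insertion.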